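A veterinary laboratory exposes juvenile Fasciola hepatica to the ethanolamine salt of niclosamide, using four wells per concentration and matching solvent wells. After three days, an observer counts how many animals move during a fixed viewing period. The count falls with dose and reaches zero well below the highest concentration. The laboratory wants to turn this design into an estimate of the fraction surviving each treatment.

Start from what produces each count. Of N juveniles, M are alive and moving, P are alive but still, and D are dead, so N = M + P + D. Survival is (M + P)/N. The observer measures only M and N, and reporting M/N as survival silently assumes that P is zero.

When M is zero, survival equals P/N, which can lie anywhere from 0 to 100%. Raising the dose does not justify dropping P, since juveniles can remain alive and immobile for days at roughly a thousand times the motility IC50. That IC50 describes the fall in M and does not say how the remainder divides between P and D. Recounting movement merely measures M again.

We therefore need a property that separates P from D. Paralysed animals retain enzyme activity and intact membranes, so they convert fluorescein diacetate to a green product and exclude red propidium iodide. The procedure follows from this.

1. Follow motility to 72 hours against solvent wells read at the same times, because the baseline changes.
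2. To keep both measurements on the same N animals, wash them immediately, three times, in phosphate-buffered saline at 37°C.
3. Apply 0.5 µg/mL fluorescein diacetate with 4 µg/mL propidium iodide for 20 minutes at 37°C in the dark, and image each channel.
4. Verify that solvent controls are green and that a killing control is red. A susceptible strain held in 40 µM triclabendazole for 72 hours serves this purpose.
5. Count green-only animals as V, which estimates M + P, and red-only animals as D. List ambiguous animals separately.
6. Report viability as 100 × V/N, with counts and replicates per dose, apart from motility inhibition.

Without V, report M and state that survival was not determined. Only confirmed D supports the term "flukicidal". Evidence on the size of P is limited, so measure it for each treatment. Whether those immobilised but viable animals recover requires washout and continued culture.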